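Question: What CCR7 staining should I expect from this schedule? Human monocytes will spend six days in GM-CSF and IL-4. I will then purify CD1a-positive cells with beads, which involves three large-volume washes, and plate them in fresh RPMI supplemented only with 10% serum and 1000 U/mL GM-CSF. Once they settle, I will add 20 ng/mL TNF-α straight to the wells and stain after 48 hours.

Best answer: Dosing an existing culture raises the question of what remains from the preceding stage, because a leftover differentiation cue can work against maturation. With TNF-α alone, residual IL-4 lowers CCR7 at only 1 ng/mL, and continued exposure weakens migration and T cell stimulation.

For that to happen, though, IL-4 must still be in the medium. Your purification washes it away, and your plating medium puts none back. Expect ordinary TNF-α maturation, with perhaps half the cells coexpressing CCR7 and CD25, depending on the donor. Go ahead and add the TNF-α directly to the wells.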